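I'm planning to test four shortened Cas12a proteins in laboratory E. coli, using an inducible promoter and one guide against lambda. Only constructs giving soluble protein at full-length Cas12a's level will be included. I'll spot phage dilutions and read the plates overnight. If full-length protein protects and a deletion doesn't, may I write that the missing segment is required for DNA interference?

Most reviewers would ask about poor expression, but your entry criterion covers that.

My concern is drawing an all-or-none conclusion from a hurdle set for the intact protein. Anything that works, but not well enough to clear it, registers as background. Clusters of the enzyme CaMKII show this: the spin used for its alpha form leaves most beta clusters unpelleted, probably because they're smaller or less dense.

Your deletions might be similarly undersold, making a useful segment seem indispensable. With type I-E Cascade, weakened interference can escape plaque assays completely, probably because reinfection overwhelms it. Whether Cas12a behaves so needs checking.

Make three independent batches of competent cells after inducing protein and guide. Transform each with empty vector, a target with a functional PAM, and a verified escape version. Run full-length, no-guide and known weakened controls, the last to test sensitivity. If a deletion consistently lowers the target-to-empty colony ratio below the no-guide value, while sparing the escape plasmid, it still interferes, whatever the lawns show.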